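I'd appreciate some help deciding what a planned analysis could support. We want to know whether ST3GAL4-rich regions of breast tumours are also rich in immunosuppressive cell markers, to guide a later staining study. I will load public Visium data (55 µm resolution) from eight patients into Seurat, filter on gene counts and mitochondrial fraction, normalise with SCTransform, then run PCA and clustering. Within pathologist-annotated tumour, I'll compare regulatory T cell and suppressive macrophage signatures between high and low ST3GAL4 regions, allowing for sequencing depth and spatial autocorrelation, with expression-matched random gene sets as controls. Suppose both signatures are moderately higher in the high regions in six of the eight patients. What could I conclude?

A 55 µm spot holds several cells, and ST3GAL4 is expressed by leukocytes and stromal cells as well as epithelium, so some of the signal within annotated tumour could come from the infiltrate itself. That would matter if you were claiming that malignant cells make the enzyme and attract suppressive neighbours. Your question, however, is whether regions rich in ST3GAL4 are also rich in these markers. That can be true whichever cells supply the transcript, and it is the scale Visium measures. Identifying the cells is a job for the staining you already plan.

You could conclude that, in most of these tumours, ST3GAL4-rich regions have moderately higher expression of regulatory T cell and suppressive macrophage markers. Restricting the comparison to tumour avoids a simple contrast with normal tissue, and allowing for spatial autocorrelation stops neighbouring spots from counting as independent evidence. If the differences survive depth adjustment and exceed those of your matched random sets, they are unlikely just to reflect spots with more RNA.

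Report each patient's effect size and interval, including the two without the pattern, and use the patient as the unit for the overall estimate. Six of eight is enough to motivate follow-up, though it gives only a loose idea of how common the pattern is across breast cancers. Describe the finding as a regional association.

I would go ahead with the staining. A suitable multiplex panel would combine ST3GAL4, by validated antibody or RNA in situ hybridisation, with pan-cytokeratin, CD4 and FOXP3, and CD68 with CD163 or CD206. Compare immune cell densities between high and low regions within each tumour, using whole sections so that both are represented, and size the cohort for a moderate effect that some patients will lack.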